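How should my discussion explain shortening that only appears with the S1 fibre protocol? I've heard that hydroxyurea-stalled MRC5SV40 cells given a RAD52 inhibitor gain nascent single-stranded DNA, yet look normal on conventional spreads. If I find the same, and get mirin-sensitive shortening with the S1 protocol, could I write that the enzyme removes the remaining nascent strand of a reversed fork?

Include a buffer-only mock digest before crediting the enzyme, because that protocol also permeabilises, warms in acidic buffer, scrapes and pellets your samples. Run it beside direct spreads and S1 digests, with and without inhibitor. Shortening that emerges in the mock points to handling, whereas shortening confined to S1 shows single-stranded DNA within the tracts.

Your mechanism is the probable one, but cutting of parental DNA at MRE11-widened gaps would also fit the staining and rescue. If the mock shows no shortening, write: "Tracts contain MRE11-dependent, S1-sensitive DNA, probably a surviving nascent strand, although daughter-strand gaps remain possible."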